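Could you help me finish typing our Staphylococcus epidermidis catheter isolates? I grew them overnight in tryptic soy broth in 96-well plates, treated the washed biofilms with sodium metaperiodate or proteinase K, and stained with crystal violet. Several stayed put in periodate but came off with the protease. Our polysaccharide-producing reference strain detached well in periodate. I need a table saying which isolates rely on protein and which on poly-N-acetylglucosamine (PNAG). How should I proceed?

Treat fresh biofilms with dispersin B, which cleaves PNAG, before you assign any labels. PNAG-dependent S. epidermidis biofilms can survive periodate, probably because it opens sugar rings without cutting the backbone. Your reference cannot exclude this, since one strain may detach while another holds. Nor can the protease result, because a biofilm may need both components.

1. Give parallel washed wells either dispersin B (20 µg/ml, 30 minutes, 30°C) or proteinase K (100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, two hours, 37°C). Include matched buffer controls and known PNAG-dependent and PNAG-independent strains.
2. Stain with crystal violet, subtract blanks, and calculate percentage removal as 100 × (1 − treated/control). Judge it against replicate variation and the references, excluding biofilms that start near background.
3. Check production by boiling equal cell amounts in 0.5 M EDTA for five minutes, digesting the supernatant with proteinase K, and dot blotting with anti-PNAG antibody.

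Then fill in your table as follows.

| Result | Entry |
|---|---|
| Dispersin B is the only effective enzyme. | PNAG-dependent |
| Both enzymes work. | Mixed PNAG and protein |
| Only proteinase K works, and the blot is negative. | Protein-dependent, PNAG-independent |
| Only proteinase K works, and the blot is positive. | Protein-dependent, PNAG present with no demonstrated structural role |
| Periodate works, but dispersin B and the blot are negative. | Another carbohydrate suspected |
| Nothing works. | Unresolved |

Some labs find all their S. epidermidis biofilms periodate-sensitive, and no general error rate is known. Check yours by running periodate alongside (10 mM in 50 mM acetate, pH 4.5, two hours, 37°C) and looking for blot-positive isolates that resist it but yield to dispersin B. Until then, enter the isolates you describe as "protein contributes; PNAG undetermined, possibly mixed".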